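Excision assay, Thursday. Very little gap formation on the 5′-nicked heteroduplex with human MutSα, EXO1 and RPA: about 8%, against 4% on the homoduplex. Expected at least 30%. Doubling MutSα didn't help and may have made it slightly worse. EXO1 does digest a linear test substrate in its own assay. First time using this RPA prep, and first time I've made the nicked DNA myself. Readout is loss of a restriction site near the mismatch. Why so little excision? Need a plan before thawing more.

My best bet is the homemade substrate, with the new RPA second. Incomplete nicking, a nick on the wrong strand or contaminating homoduplex would all cap the signal. Extra MutSα didn't help, so it probably isn't limiting.

Before thawing anything, I'll run the DNA on agarose with ethidium bromide, looking for at least 90% open circle, and renick if closed circles remain. I'll also confirm on the map that the nick is 5′ to the mismatch, with the readout site inside an excision tract of roughly 200 nucleotides. A diagnostic digest, if the mismatch interrupts a site, will reveal homoduplex.

Then I'll do one experiment comparing my DNA with a borrowed, proven substrate, each with no RPA, new RPA and a trusted prep. I'll use the original MutSα amount, fresh ATP and about 100 mM total salt, counting the protein stocks, and sample at 5 and 15 minutes with homoduplex controls. MutSα should activate EXO1 even without RPA, so excision that disappears with the new prep points to RPA, which I'd titrate from about 10 to 200 nM or replace. If only the borrowed DNA works, I'll remake mine.

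If everything stays low, I'll titrate EXO1 upward, since digesting linear DNA doesn't prove it's sufficiently active at a nick in this buffer, then check MutSα by gel shift.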